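When you set a cutoff, do you know what falls beneath it? People who model the folded genome start from how often stretches of DNA touch, and they often discard rare contacts between chromosomes as noise. But those contacts are so numerous that together they position the chromosomes. Without them, each chromosome folds plausibly and sits in the wrong place.

Immunologists sorting mouse B cells with mutated antibody genes usually demand a surface marker, GL7. Cells probably lose it as they mature into antibody producers, so the sort misses a real population and favours early stages. Both rules fail on one particular class, and leave a tidy, distorted picture. Now try this one.

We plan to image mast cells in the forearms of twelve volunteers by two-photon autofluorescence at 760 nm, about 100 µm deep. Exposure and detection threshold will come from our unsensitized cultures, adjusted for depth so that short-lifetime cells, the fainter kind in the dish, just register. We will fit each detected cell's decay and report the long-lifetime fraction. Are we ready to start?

Notice that each object must pass a strength test before anyone asks what it is. If one class is weaker, that class takes nearly all the losses. Our threshold is the contact cutoff, and our idea of a detectable cell, like the GL7 gate, comes from cells in another state. The analogy cannot tell us which group suffers. As it happens, it is the long-lifetime group, so our fraction is liable to come out too low.

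That is because living dermis reverses the culture order, and nobody knows why. In unsensitized cultures, long-lifetime cells are about 1.4 times brighter. In skin, short-lifetime cells are about 2.5 to 2.7 times brighter. So we need a pilot in skin, with both groups at matched depths. Hold the power at a safe level, and set exposure and threshold for the long-lifetime cells, expecting them to need nearly three times as long. Then rescan some fields with a longer exposure and a lower threshold. If their share rises, we are still missing them.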